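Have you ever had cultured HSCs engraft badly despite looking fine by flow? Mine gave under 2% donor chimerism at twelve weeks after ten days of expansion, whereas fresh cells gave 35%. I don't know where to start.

I haven't run transplants myself, but this is a well-known problem, and most likely your cultures lost functional HSCs while keeping the markers. Sca-1 rises with culture stress and progenitors can fill the LSK gate, especially after ten days in serum or albumin-containing medium. Assuming these are mouse cells, start by restaining a culture for EPCR+CD150+CD48− LSK cells and calculating the absolute number per well.

Next, check what each recipient actually got. If you injected equal numbers of fresh and cultured cells, the cultured graft may have contained far fewer HSCs. Compare, for example, 50 fresh HSCs with the entire progeny of 50, each against 200,000 competitor marrow cells. Your fresh result suggests that conditioning and donor detection are fine, provided both groups were transplanted together.

Any earlier bleeds will help. Reasonable chimerism at four weeks that then faded, particularly in granulocytes, suggests loss of self-renewal. Low chimerism throughout points more towards dose, harvest damage or poor homing. Count viable cells just before injection, check that none remain stuck in the well, and keep the time to injection short. Examine marrow HSC chimerism before you cull the current mice, too.

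For the repeat, I'd use F-12 with 0.1% PVA, ITS-X, HEPES, glutamine, 10 ng/ml SCF and 100 ng/ml TPO on fibronectin, at 5% oxygen if available. Omit IL-3 and serum, which encourage differentiation. Make complete, gentle medium changes every two to three days from about day five, and split before wells become crowded. If you already do this, suspect the PVA or cytokine batch and the feeding schedule.

Transplant fresh, day-three and day-ten cells at equal starting equivalents, with about five recipients each, and bleed every four weeks to week sixteen. If day ten still fails despite plentiful EPCR+ cells, compare intrafemoral with intravenous delivery to test homing. Meanwhile, use the longest culture that still engrafts for any experiments that can't wait.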